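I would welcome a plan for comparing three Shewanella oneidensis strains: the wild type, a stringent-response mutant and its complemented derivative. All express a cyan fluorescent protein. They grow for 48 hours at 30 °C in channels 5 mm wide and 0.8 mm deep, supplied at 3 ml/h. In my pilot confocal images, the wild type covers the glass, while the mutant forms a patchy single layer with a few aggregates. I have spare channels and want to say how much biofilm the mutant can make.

First find out whether that layer is attached. Wall shear stress is approximately 6μQ/(wh²), using viscosity, flow rate, channel width and depth in SI units. Yours is only 1 to 2 mPa, which can leave settled cells in place. Counting them makes a weak strain look better than it is, however many replicates you run. Add a flush at the end of growth.

1. Calibrate it in spare wild-type channels, since there is no universal setting. Increase the flow in steps, and choose a rate and duration that clear drifting cells and bring biomass to a plateau without ripping away established structures.
2. Save stage positions in each experimental channel and image the reporter.
3. Give all three strains exactly the same flush, using complete medium at 30 °C. Record the duration and the flow in ml/h, as pump speeds do not transfer between tubing sizes.
4. Image the saved positions again. Divide biomass afterwards by biomass beforehand to get the retained fraction.
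5. Go back to 3 ml/h and stain with SYTO 9 and propidium iodide, because SYTO 9 alone also labels dead cells. Measure retained biomass and the membrane-damaged fraction. Look for filaments, which suggest inhibited division.
6. Confirm that the wild type stayed intact, that the mutant grows planktonically in this medium, and that the complemented strain makes biofilm that withstands the flush.

If viable aggregates remain, you can report reduced biofilm formation. Describe those that leave as loosely associated cells. Your pilot shows only residual aggregates of untested attachment, so it does not establish colonisation.

The evidence for this bias is qualitative, and your paired images will show how large it is here. Keep both sets, because a flush can also strip real but fragile biofilm. If weak attachment interests you, report the earlier measurements as well.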